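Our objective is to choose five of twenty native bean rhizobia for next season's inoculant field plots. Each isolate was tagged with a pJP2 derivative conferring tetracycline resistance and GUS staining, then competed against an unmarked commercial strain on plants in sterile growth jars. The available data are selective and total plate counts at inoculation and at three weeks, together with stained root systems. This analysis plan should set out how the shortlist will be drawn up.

Resistant colonies represent only those cells that have kept the plasmid. Despite its RK2 par genes, pJP2 is readily lost by some wild isolates, perhaps a quarter on limited evidence. With retention r, an equal competitor in an equal mixture scores r/(2−r) when its rival is counted by subtraction. A raw ranking could therefore discard our best candidate.

1. Grow every tagged isolate alone without antibiotic, both for about 20 generations in broth and for three weeks on beans. Plate nonselectively and patch at least 100 colonies onto tetracycline. Take r from the plants, since broth values may not transfer.
2. Accept the counts where r is near one. Elsewhere, assign sensitive colonies from the mixtures by strain-specific PCR. Failing that, divide resistant counts by r before subtraction, as an approximation.
3. Rank by [p/(1−p)]/[p₀/(1−p₀)], using the corrected final and initial shares.
4. Retest badly affected isolates with a chromosomal marker validated against the parent before choosing the five.

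Unstained nodules cannot be awarded to the commercial strain, because plasmid-free candidates also produce them.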